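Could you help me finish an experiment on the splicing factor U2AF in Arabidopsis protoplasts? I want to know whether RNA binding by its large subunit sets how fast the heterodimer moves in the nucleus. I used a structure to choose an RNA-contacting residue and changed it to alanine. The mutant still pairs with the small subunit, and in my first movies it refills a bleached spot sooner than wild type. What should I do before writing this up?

Most people would confirm the loss of RNA binding, image more cells, and credit RNA with the difference. However, mobility largely reflects contacts with slow partners, since even tripling mass slows free diffusion only about 1.4-fold. Your mutant could pair normally yet have lost a protein contact with the splicing machinery.

1. Check those contacts first. Purify wild-type and mutant dimers through the tagged small subunit, and blot for the large subunit and endogenous partners such as SF1. Compare partner signal per recovered dimer across replicates. Include RNase-treated samples to separate protein contacts from RNA bridges. If a protein contact weakens, choose another substitution.

2. Verify the intended defect in every construct, using both a direct RNA-binding assay and a splicing readout alongside wild type. Do this even for published mutants, because one that still binds RNA could move normally and mislead you. Add an independent mutant if you can afford it.

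3. Put GFP on the small subunit so that all variants share one label. Include free GFP, and test whether the small subunit expressed alone provides a fast reference.

4. Start by bleaching about 1.4 µm² and imaging every 0.4 seconds for 30 seconds, sampling about 30 cells over three transfections. These settings come from mammalian cells, so check that they capture the rise and plateau in protoplasts.

5. Calculate (spot − background)/(reference − background), using an unbleached reference region, and divide by the prebleach mean. For a uniform circular spot of radius w, the apparent diffusion coefficient is about 0.22w²/t½, where t½ is the half-recovery time. Look for unusually fast cells, which may lack enough large subunit.

If a verified mutant keeps its partners and moves normally, this RNA contact probably contributes little to overall mobility, although a small active fraction could escape detection. If verified mutants disagree, suspect a second defect in the one that changed.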